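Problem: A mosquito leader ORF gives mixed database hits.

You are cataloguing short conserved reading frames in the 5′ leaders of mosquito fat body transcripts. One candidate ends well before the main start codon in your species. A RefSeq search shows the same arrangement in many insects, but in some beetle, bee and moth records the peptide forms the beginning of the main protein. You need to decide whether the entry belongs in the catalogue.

Remedy: Count before deleting. Real regulatory uORFs can be joined to the main ORF by splicing. In plants this can affect about a quarter of homologous transcripts, even across distant lineages.

Using at least ten homologous transcripts, score each as fused if the uORF match lies inside its largest ORF, and otherwise as separate. Calculate fused / (fused + separate). A cutoff of 0.3 keeps the known plant regulators, but score known insect regulators first and choose a cutoff that retains them. If your candidate falls just below it, mark it unresolved and keep it for testing.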